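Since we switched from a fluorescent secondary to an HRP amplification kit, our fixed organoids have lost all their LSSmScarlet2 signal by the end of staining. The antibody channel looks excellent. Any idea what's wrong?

The likeliest culprit is the kit's peroxidase block. It usually contains hydrogen peroxide, and even 0.3% for 15 minutes can abolish LSSmScarlet2 fluorescence. Some blocks also contain methanol, which can itself destroy the signal. Next comes the amplification reaction, which uses much less peroxide, though it isn't certain that the reporter tolerates even that. If the kit also introduced heat retrieval or antibody stripping, suspect that just as strongly as the block.

To find out, image a few fixed organoids, then treat them separately with PBS, the block alone or the amplification working solution for your usual times. Wash and reimage with identical settings, exciting at around 470 nm and collecting around 600 nm. If even the PBS sample is dark, check that nobody has switched to a standard red preset, which barely excites LSSmScarlet2.

If the block is responsible, leave it out, as diluting it may not save the reporter. Organoids generally have no blood and often little endogenous peroxidase, which you can confirm with a control that gets the amplification reagent but no HRP. If amplification itself does the damage, try a two to five minute reaction, return to a bright far-red secondary, or use enzyme-free HCR amplification for a scarce target.

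The lost fluorescence is unlikely to return, but your stained samples may still be usable. An anti-RFP antibody that recognises mScarlet derivatives can often reveal the remaining protein, provided you use a different host from your first primary and a spare channel.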